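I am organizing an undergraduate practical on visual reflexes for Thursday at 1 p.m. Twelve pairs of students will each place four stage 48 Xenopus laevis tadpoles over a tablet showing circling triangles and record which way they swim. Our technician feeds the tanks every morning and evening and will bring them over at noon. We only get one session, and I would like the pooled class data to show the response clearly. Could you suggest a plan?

The most useful preparation happens on Wednesday. Ask your technician to finish feeding by 1 p.m., move the tadpoles into clean medium, and mark the tanks "No food until after Thursday's class." The transfer stops them from filtering leftovers overnight.

On their normal meals, many may simply rest in the dish. If two of a pair's four animals never move, that pair cannot record more than 50% following, even with perfect eyesight. Ignoring the resting ones leaves only two observations. Any advice you have read about providing food during avoidance learning is specific to that task.

In class, use 15 cm dishes without food and rotate the triangles near the rim at about 18 degrees per second. Have students note clockwise, counterclockwise or other after 15 minutes, repeat with the rotation reversed, and average the two following fractions. Feed the animals as soon as they finish.

A day's fast is a rule of thumb, so rehearse with a spare dish to make sure most animals swim and stay well.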